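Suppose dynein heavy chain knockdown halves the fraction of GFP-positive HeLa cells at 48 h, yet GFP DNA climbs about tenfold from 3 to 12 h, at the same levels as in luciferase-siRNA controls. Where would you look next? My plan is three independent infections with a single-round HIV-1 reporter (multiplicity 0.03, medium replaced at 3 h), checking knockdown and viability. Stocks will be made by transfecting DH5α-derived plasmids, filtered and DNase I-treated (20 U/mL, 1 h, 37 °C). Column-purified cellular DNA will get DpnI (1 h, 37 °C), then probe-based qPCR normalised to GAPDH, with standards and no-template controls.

Equal GFP DNA implies equal reverse transcription only if the signal is newly made DNA. Carried-over plasmid would add to both arms and could mask a difference instead of cancelling. However, DNase removes most of it, and DpnI cuts the Dam-methylated DH5α remainder, provided the amplicon spans a GATC site. More decisively, plasmid cannot increase tenfold after the inoculum is removed. Even if the entire 3 h signal were plasmid, it would supply only about a tenth of the 12 h signal, far too little to hide a twofold defect.

A smaller limitation is that GFP sequence is copied before reverse transcription finishes. A defect confined to completion is possible, though unlikely given the matching accumulation, and a late U5–gag amplicon on the existing DNA would cover it.

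The next place to look is therefore downstream of bulk DNA synthesis, starting with transport to the nucleus and nuclear entry. Useful measurements are 2-LTR circles at about 24 h and integrated provirus by Alu-PCR at 48 h, with ample DNA input at this low multiplicity. A fall in both would indicate impaired trafficking or import, the likeliest outcome. Fewer proviruses with normal or raised circles would indicate an integration defect, while normal provirus levels would point to reporter expression.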